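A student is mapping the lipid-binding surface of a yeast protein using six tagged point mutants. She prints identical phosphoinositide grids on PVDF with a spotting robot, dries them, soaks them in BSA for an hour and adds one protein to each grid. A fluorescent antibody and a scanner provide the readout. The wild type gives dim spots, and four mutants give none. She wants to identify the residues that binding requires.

**What would calling all four residues essential get wrong?** It could mistake suppressed signal for lost binding. Blocking first can hide real interactions, perhaps because BSA shields the lipid head groups.

**How should she repeat the experiment?** She should add each protein at 1–5 µg/mL to fresh 3% BSA in PBS with 0.1% Tween 20, submerge a dry, unblocked grid and rock it for 1.5 hours. Blocking then accompanies binding.

**How can she tell whether this helped?** Few proteins have been examined this way, so she should scan both formats together after equal protein incubations.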